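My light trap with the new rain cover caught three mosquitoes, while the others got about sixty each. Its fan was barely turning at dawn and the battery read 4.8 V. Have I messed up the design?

Your design is probably fine, and the likeliest culprit is power. Assuming a 6 V lead acid battery, 4.8 V is thoroughly flat. A slowing fan stops pulling mosquitoes in and lets those already caught fly out, so that night tells you little about the cover.

Most likely the battery was undercharged or is worn out. Charge it fully, rest it for a few hours and look for about 6.3 to 6.4 V. Then run the trap indoors for a full night. A standard incandescent CDC trap uses roughly 4 Ah in twelve hours, so a healthy 10 to 12 Ah battery should still read around 6 V. Replace it if it fades early.

If a good battery also drains, check whether the cover or its fixings rub the fan or pinch a wire. The blades should spin freely by hand, and the current should match your other traps. Clean any corroded clips while you're there.

Then test the cover with a proven battery, rotating it and a standard trap between positions over four to six nights. If catches stay low with the fan running strongly at dawn, raise the cover or reduce its overhang so that it doesn't hide the light or restrict the intake. Tie off the collection bag before disconnecting the battery each morning.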